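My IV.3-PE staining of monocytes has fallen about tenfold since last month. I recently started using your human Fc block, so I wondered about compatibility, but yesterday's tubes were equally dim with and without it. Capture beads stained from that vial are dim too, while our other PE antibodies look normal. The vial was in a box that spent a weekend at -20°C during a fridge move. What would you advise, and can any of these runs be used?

Freezing almost certainly damaged the PE conjugate. Dim capture beads point to that vial, and your comparison rules out the Fc block as the cause.

Replace it, titrate the new vial, and store it dark at 2 to 8°C, away from the fridge's back wall. Staining beads and monocytes with both vials side by side will confirm the diagnosis. Check any other PE, APC or tandem conjugates from that box too.

Runs from before the freeze are fine. Exclude later CD32a intensities and counts, even with matched bead calibration, because the damage may not affect beads and cells equally. Other markers should be usable if their antibodies escaped freezing, you didn't gate on CD32a, and compensation holds with a good PE control. Restain frozen cells if you have them.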